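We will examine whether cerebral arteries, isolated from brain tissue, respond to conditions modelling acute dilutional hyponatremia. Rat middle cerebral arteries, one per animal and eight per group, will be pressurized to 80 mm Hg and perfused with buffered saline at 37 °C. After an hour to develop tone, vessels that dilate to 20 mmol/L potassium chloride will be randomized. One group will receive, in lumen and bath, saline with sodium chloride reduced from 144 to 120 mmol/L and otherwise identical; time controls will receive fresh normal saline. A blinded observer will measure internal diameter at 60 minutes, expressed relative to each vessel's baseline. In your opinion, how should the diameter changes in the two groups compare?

Your groups share pressure, temperature, elapsed time and a solution change, so drift and handling should largely cancel. What differs besides sodium is 24 mmol/L of chloride and roughly 45 mOsm/kg of osmolality. That is enough to affect tone, but real dilutional hyponatremia also lowers both, so they belong in your model. They would only be confounders if you attributed the response to sodium alone, which would require osmotic and ion replacement groups.

The harder issue is that opposing responses could mask each other. Hypotonic swelling can depolarize smooth muscle, and a weaker sodium gradient reduces calcium extrusion by sodium-calcium exchange, both favouring constriction. In endothelium, however, the same shift towards calcium entry stimulates nitric oxide production and hyperpolarization, favouring dilation. Constriction would be most likely to win with a severe sodium reduction or damaged endothelium. Your reduction is only about 17%, and it reaches the endothelium directly through the lumen of an artery whose tone is strongly restrained by nitric oxide. I therefore favour the endothelial effect, although that balance is a judgement. Dilation to potassium mainly tests smooth muscle inward rectifier channels, so an endothelium-dependent dilator would be a useful check if vessels constrict instead.

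I expect the low-sodium arteries to be modestly dilated at 60 minutes, as a rough estimate by 10 to 20% of baseline, while the time controls stay within a few percent of theirs. You could fairly read that difference as a direct response of the isolated artery to conditions modelling acute hypotonic hyponatremia.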